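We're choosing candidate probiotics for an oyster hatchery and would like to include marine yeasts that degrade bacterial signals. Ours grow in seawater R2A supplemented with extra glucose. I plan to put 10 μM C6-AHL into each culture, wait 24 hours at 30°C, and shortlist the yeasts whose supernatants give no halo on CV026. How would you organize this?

Test the broth before you test any yeast. In R2A or casamino acids medium made with 75% seawater, C6-AHL can stop giving a CV026 halo after a day without cells, so everything screened looks useful. That experience doesn't cover your supplemented recipe.

Hold 10 μM C6-AHL for 24 hours at 30°C in sterile broth and in phosphate-buffered saline (PBS), then compare replicate wells. This reveals whether the broth interferes, but not how. If PBS gives little color, check the stock, buffer and biosensor and try again.

If both halos are similarly strong, follow your plan, provided each run's sterile broth control stays strong and the cultures remain below about pH 7.5.

If only PBS performs well, keep the broth for growth and assay in buffer. That has uncovered real degraders, though without a parallel comparison against broth, and your yeasts are a new application. Pellet 24-hour cultures, replace the broth with 0.5 mL of 1× PBS containing 10 μM C6-AHL, and shake overnight at 30°C. Shortlist halo-free supernatants for confirmation only when matching cell-free PBS with AHL gives a strong halo.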